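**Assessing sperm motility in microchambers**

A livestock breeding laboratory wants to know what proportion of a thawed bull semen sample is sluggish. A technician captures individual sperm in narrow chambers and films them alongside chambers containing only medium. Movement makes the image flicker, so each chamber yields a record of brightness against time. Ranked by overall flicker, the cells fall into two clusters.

Two clusters need not mean two kinds of sperm. Cells that alternate between activity and rest can land in either cluster, inflating the sluggish count. Trapped bacteria can behave this way, but for sperm it must be checked.

Calculate flicker as the standard deviation within a short moving window, divided by that of a medium-only chamber. Start near 5 seconds and vary the width. If individual traces visit two levels, reserve "persistently sluggish" for cells almost always at the lower one, and state time spent there separately. If none switch, overall scores suffice.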